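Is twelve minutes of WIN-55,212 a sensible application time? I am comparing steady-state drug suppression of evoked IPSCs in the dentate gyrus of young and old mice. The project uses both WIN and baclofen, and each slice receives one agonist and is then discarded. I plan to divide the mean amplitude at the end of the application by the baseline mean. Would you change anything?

Your plan is fine, provided the response has levelled off by twelve minutes. Extend the application if it has not. WIN's slow washout causes trouble when you classify an input with it and then need that input back at baseline for another drug. That is when a brief pulse with rapid perfusion is useful. Your agonists go on separate slices, so no recovery is required, and your question calls for the full plateau. Keep the long application, calculate your ratio, and clean the tubing and chamber between slices as usual.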